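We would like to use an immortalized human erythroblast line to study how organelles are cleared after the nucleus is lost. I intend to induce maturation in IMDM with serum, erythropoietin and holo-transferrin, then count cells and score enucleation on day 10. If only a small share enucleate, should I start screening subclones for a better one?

Test the basal medium first, because subcloning leaves it unexamined. Erythroblasts from adult blood mononuclear cells give more cells and roughly double the day 8 enucleation in human plasma-like medium (HPLM) compared with IMDM. That advantage isn't established for immortalized lines, so check yours.

Split one batch between the two, matching supplements, density and feeding. On days 8 and 10, multiply cell count by enucleated fraction. If IMDM catches up, the gain is only speed. If both do poorly, examine the line and supplements. If HPLM reproducibly yields more on day 10, switch.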